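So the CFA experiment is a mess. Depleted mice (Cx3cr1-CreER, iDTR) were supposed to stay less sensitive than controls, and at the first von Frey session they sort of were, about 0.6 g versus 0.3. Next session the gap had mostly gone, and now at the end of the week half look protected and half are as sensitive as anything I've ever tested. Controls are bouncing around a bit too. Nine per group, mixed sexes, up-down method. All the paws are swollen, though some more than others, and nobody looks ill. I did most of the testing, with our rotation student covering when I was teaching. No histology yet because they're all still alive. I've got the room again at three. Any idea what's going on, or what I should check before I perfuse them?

My best bet is that a modest early effect is fading as depleted cells return, with tester differences adding noise. The cord can refill within about a week of DT, and 0.6 versus 0.3 g is only about one filament step. Bouncing controls point to measurement noise, so the split may not be real.

Before three, plot each mouse against its own baseline on a log scale, marking tester, sex, cage and days since DT. Then check these:

1. See whether the jumps follow the tester, including in controls. If they do, use one person from now on and account for tester in the analysis.
2. Check whether the protected mice are mostly male. Microglial manipulations often reduce hypersensitivity more in males, though four or five per sex can only give a hint.
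3. Look for uneven depletion or recovery by checking genotypes and tamoxifen and DT records, especially if the split follows cages. DT also kills DRG macrophages, which can promote pain and return around day 3 after the last dose. If your first session fell before that, their loss may explain some of the early gap.
4. Compare thresholds with swelling. Less swollen, protected mice may have received less CFA, or lost paw macrophages if DT came within three weeks of tamoxifen.

At three, test them all yourself, with someone else coding the mice. Habituate for an hour, apply filaments to the same plantar site only when the mouse is still and awake, and test both hind paws. Measure paw thickness with calipers afterwards. If your protocol allows, repeat tomorrow. The same mice staying protected suggests biology, while reshuffling suggests noise.

Then perfuse promptly, taking L3 to L5 cord with the side marked, the matching DRGs and paw skin, plus an ear clip before fixation for regenotyping. Count Iba1 cells blind and compare with each mouse's thresholds, keeping every animal in the analysis.

Normal counts now won't prove that depletion failed, because the cells may have returned. If it stays ambiguous, treat this as a pilot, and next time add a few mice perfused at each session to check cord and DRG. A week of CFA outlasts selective depletion in this line, so you'll also need a complementary method.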